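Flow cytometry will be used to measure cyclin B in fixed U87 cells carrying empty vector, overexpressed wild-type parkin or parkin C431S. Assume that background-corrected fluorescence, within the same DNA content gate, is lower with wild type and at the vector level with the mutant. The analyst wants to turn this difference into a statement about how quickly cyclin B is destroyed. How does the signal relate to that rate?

Let protein P be translated from mRNA m with rate constant s and removed with rate constant k. At steady state, sm = kP. With s unchanged,

P(mutant)/P(wild type) = [m(mutant)/m(wild type)] × [k(wild type)/k(mutant)].

Fluorescence reports only the product. Here C431S impairs repression, raising the first factor, so recovery cannot establish a change in k.

Therefore measure mRNA. If that factor exceeds one, use parkin with an N-terminal nuclear export signal, titrating wild type down to its lower abundance. Where this fusion lowers P with m at the vector level, measure half-life and ubiquitination.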